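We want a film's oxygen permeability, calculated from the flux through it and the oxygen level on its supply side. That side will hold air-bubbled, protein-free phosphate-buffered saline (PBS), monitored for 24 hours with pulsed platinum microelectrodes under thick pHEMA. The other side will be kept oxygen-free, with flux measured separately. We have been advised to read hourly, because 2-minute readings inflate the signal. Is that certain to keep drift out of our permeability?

It will remove most of the drift in this buffer, though a little will remain.

Write the current's magnitude as I = S × p, where S is sensitivity and p is oxygen partial pressure. Calibration fixes the starting sensitivity, S₀, so the reported pressure is p × S/S₀.

Permeability is P = J × L/p, for flux J and thickness L. Substituting the reported pressure gives:

calculated P = true P × S₀/S.

With pulses every 2 minutes in air-saturated buffer, these electrodes gain roughly two thirds in sensitivity over a day. S/S₀ approaches 5/3, so the final permeability comes out at about three fifths of its true value. Averaging cannot remove this bias. We need to hold S near S₀, and hourly pulsing does so, shrinking the drift about twentyfold.

Soak the electrodes in PBS for at least a day. Apply −0.5 V against Ag/AgCl for 20 seconds each hour, averaging the last 5. Calculate permeability from those readings, and include the small net change between air-saturated PBS readings before and after in its uncertainty.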